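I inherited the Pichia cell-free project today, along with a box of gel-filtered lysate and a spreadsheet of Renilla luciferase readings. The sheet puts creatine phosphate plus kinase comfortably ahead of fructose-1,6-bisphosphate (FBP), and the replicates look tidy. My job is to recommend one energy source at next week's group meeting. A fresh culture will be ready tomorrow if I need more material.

I should make tomorrow's lysate without gel filtration before ruling FBP out. The column probably removed small molecules needed for glycolysis, which creatine phosphate bypasses, so even tidy replicates could point the wrong way. Unfiltered Pichia lysate can give about twice as much protein with FBP as with creatine phosphate. Since that rests on little evidence, I'll filter one share and assay both sources in both shares with Renilla. Spiking the old aliquots with NAD and phosphate is unlikely to do the same job, and I'll leave NAD out of the crude reactions because it can reduce output.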